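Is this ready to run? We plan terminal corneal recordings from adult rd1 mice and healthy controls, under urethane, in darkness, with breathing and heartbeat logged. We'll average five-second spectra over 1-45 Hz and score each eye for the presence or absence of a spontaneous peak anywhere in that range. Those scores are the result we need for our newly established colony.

All your animals receive something that can act on the process being recorded, which always makes me look twice. In yeast, for instance, a tagged tracer can hide a prion mutation's effect on aggregate size. Your anaesthetic could mislead likewise if it erased the signal or if you relied on a property that it changes.

Urethane does change two properties. It gives an rd1 peak at 7-8 Hz and about 1 Hz wide, against 10-15 Hz and about 5 Hz under ketamine/xylazine. But the peak remains, and is in fact taller.

You are scoring only its presence, across a range that includes it, and urethane works well for that. Run the plan as written, counting a peak as retinal when it is absent from healthy controls and follows neither breathing nor heartbeat.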